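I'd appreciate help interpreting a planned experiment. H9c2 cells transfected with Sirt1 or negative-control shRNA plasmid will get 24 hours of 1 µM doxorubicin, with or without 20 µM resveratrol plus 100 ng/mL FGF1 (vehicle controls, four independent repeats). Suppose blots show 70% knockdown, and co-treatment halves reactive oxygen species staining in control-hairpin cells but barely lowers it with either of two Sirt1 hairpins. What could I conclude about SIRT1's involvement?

Let's draw three rows, for the control hairpin and the two Sirt1 hairpins, and ask what differs between them besides SIRT1. Transfection is itself a stress, and lipid reagent and foreign DNA could shift NRF2 or SIRT1 whatever the hairpin sequence. But our control cells get that treatment too, so both the 70% knockdown and the staining are judged against a transfected baseline. To mislead us, the stress would have to be much greater with both Sirt1 plasmids, enough to erase a twofold protection. With matched backbone and DNA dose, that is unlikely. A shared off-target effect is also unlikely with two different sequences.

Next we ask whether errors in the stain cancel. Doxorubicin fluoresces, particularly in the channels used for red probes, and resveratrol can scavenge oxidants directly. Both are present at the same concentrations in every row, though. If direct scavenging or optical interference explained the halving, we should see much of it in the knockdown cells too, and we don't.

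One thing that might not cancel is the starting level, since losing SIRT1 could raise oxidant production under doxorubicin. If that saturated the signal, a real reduction could be hidden. Hiding a full halving would take substantial saturation, which we have no reason to assume, and our doxorubicin-only wells will show whether we are near the top of the range. We should therefore express protection against each hairpin's own doxorubicin-only value and compare those reductions directly.

We can then conclude that SIRT1 is required for most of the reduction in doxorubicin-induced reactive oxygen species staining produced by resveratrol plus FGF1 in H9c2 cells. Losing most of the effect at 70% knockdown is plausible, because the remaining protein need not be enough to support it. The result leaves open whether the treatment activates SIRT1 or simply needs it present, and which of the two agents depends on it.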